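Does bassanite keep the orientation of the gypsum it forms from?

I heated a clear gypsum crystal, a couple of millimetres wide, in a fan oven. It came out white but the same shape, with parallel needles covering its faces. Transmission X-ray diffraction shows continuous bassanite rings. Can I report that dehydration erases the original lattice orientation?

That conclusion holds only for the bulk of your piece. Even at 1–2 mm, gypsum apparently traps water inside, whatever the fan does. It dissolves there and reprecipitates as randomly oriented bassanite beneath an aligned surface.

Grind some fresh gypsum to micrometre size before heating, pass it through a 35 µm sieve, and heat it uncovered at 130 °C for an hour. Record electron diffraction from several grains, working quickly to limit beam damage. Single-crystal bassanite spots from a porous grain that began as one crystal support inherited orientation.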